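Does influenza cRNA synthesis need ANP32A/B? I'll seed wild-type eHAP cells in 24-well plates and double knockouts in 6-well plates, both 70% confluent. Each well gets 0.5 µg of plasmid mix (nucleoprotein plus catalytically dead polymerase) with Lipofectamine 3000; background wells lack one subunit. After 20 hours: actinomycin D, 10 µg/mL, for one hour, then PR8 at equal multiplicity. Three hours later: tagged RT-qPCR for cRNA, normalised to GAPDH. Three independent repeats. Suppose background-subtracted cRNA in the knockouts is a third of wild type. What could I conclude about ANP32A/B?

cRNA survives in this assay only if the transfected polymerase and nucleoprotein protect it, so the signal depends on transfection. Could the knockouts be getting less? A 6-well well has roughly five times the area of a 24-well well, so at equal confluence they receive about a fifth as much DNA per cell. That could easily explain a threefold drop. GAPDH corrects for RNA input, background subtraction doesn't correct for missing protein, and all three repeats share the bias. I should use one plate format, match DNA and reagent per cell, and blot for comparable polymerase and nucleoprotein. As designed, I couldn't conclude that cRNA synthesis needs ANP32A/B.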